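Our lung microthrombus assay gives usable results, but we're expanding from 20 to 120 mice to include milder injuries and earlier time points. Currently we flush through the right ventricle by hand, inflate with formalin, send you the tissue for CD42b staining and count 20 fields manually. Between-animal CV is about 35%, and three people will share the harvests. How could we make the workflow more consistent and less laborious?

I'd standardise the flush first and automate the counting second. Hand pressure varies between people, and the small, early thrombi you're adding may be the easiest to dislodge.

- Replace the syringe with a gravity reservoir about 20 to 25 cm above the heart. Open the left atrium and use a fixed volume, such as 5 ml, rather than flushing until white.
- Pilot flushed against unflushed lungs at an early time point, with three or four mice each plus shams. If unflushed lungs separate injury from sham better, drop the flush.
- Inflate with formalin at 25 cm of water, tie the trachea, fix for 24 hours and transfer to 70% ethanol.
- Have all three people practise together, then spread every group across operators and days. Record the operator and the time from death to fixation.
- Send us the same lobes each time, for sections at three fixed levels, with mixed groups and a reference block in each staining run.
- Scan whole slides and batch-analyse them in QuPath, reporting thrombus count and CD42b-positive area per tissue area. Exclude single platelets and megakaryocytes, and validate against blinded manual counts.

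Start by scanning your existing 20 animals. That trains the analysis and shows how much of the 35% CV comes from field sampling, so you can size the new groups realistically.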